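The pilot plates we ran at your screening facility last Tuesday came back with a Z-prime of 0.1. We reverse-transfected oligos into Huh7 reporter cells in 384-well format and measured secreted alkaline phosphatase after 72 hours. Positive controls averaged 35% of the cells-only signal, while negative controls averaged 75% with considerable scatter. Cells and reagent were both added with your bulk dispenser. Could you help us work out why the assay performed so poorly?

My best bet is uneven transfection toxicity, since your negative controls are both scattered and 25% below cells alone. With a 40-point window, a Z-prime of 0.1 means the two control standard deviations sum to about 12 points, and reaching 0.5 requires just under 7.

First, plot the raw values by well position and dispense order. Stripes suggest a dispenser channel problem, which calls for cleaning and a dye check. A drift with order suggests settling cells or aging complexes, so keep the suspension gently stirred, prime generously and standardize complexing time. An outer ring suggests evaporation, which improves with humidified incubation and medium-only wells in the outer two rows and columns. Patternless scatter points to toxicity, Huh7 clumps or supernatant transfer, so strain the cells and sample well above the monolayer.

Next, run one plate with half, three quarters and the full reagent dose at roughly 1,000, 2,000 and 3,000 cells per well. Include reagent-only wells and a second negative oligo to separate reagent from sequence toxicity, plus a hand-pipetted block to test the dispenser. Measure viability after sampling. If it tracks SEAP in the negatives, cell number is driving the scatter and normalizing should help.

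If the window remains narrow, change the medium at 24 to 48 hours to remove SEAP made before knockdown, or try a stronger positive control.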